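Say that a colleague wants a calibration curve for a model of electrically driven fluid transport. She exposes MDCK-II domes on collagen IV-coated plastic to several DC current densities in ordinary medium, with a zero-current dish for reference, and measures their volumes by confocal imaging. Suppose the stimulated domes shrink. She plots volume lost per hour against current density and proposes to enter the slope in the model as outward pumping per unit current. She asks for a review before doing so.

MDCK-II domes in a DC field deflate while the monolayer around them migrates, but they inflate where PI3K inhibition has brought it nearly to rest. Even the sign of her curve can therefore depend on the treatment. Her slope describes shrinkage, which could come from leaks or collapse as well as pumping, and a zero-current dish cannot tell these apart.

She should repeat the series with migration stalled. After taking out any silicone stencils, which can absorb the compound, she should apply 25 µM LY294002 for 60 minutes at 37 °C and maintain it by perfusion. The zero-current dish needs the same treatment.

At each current density, she should image the surrounding cells too and pick domes in almost motionless areas before seeing their volumes. She can then subtract the mean fractional volume change of the drug-only domes from that of the selected domes and plot the difference against current density.

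Whether the inhibitor acts through migration or through something else, such as transport itself, is unresolved. She should drop the outward pumping coefficient and present the new curve as volume response versus current density under PI3K inhibition.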